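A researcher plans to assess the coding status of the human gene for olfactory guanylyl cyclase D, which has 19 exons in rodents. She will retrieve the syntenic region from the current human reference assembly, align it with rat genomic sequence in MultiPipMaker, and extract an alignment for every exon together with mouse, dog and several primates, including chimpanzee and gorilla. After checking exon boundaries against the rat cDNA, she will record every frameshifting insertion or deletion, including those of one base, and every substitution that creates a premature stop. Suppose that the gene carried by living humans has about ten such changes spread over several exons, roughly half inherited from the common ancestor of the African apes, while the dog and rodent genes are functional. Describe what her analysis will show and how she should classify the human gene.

Her analysis will show about ten frameshifts and premature stops across several human exons, against intact reading frames in rat, mouse and dog. She should classify the human gene as a pseudogene, specifically a unitary pseudogene, because the ancestral gene has decayed at its original locus.

Roughly half of the changes will appear at the same positions in chimpanzee and gorilla. The simplest explanation is that they arose before these lineages separated, so the gene was already inactive in their common ancestor. The remainder accumulated later, as expected once selection stopped preserving the protein. The other primates may place the loss earlier still.

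A single one-base deletion in a reference assembly could be a sequencing error or a rare allele. That cannot account for this result. The human reference has roughly one error per ten thousand bases or fewer, the coding sequence is only about three thousand bases long, and independently assembled ape genomes share several of the defects. Synteny establishes that she is comparing the corresponding gene, while the rat cDNA confirms that the changes fall within coding exons.

With disruptions spread over several exons, skipping one exon or using a later start codon could not restore the complete receptor. Any transcript would be degraded or encode a truncated product, so humans do not make functional olfactory guanylyl cyclase D.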